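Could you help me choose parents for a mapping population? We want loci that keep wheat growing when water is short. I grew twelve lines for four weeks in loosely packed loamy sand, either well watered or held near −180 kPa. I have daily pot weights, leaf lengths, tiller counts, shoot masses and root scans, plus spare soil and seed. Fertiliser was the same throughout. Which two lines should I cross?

Most people would divide dry growth by control growth and cross the two extremes. That could leave you mapping sensitivity to hard soil. Even loose loamy sand can go from about 0.3 to 1 MPa penetration resistance as it dries to −200 kPa. Around 0.75 MPa is enough to shorten wheat leaves by a tenth or two and remove a quarter to a half of the tillers, despite ample water and nitrate. Find out what your ranking measures before crossing.

1. Repack spare soil to the original density and probe it at several water contents with a 2 mm, 30° cone penetrometer. Calibrate resistance and matric potential against water content, then convert your pot weights into both stresses. Larger lines will have met them sooner.

2. Compare root diameters in your scans, confirming that nitrate supply was equal, since nitrate also thickens roots. Thickening of 10–20% in dry pots suggests impedance. Water shortage alone tends to leave roots unchanged or thinner.

3. Fit T = a + bS + cR, using final daily transpiration, shoot dry mass and root length density respectively, then add watering treatment. If size explains most of the variation, water supply was probably secondary. This is only support, because treatment also changes size.

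4. Give most effort to testing impedance alone. Grow all twelve lines in sand columns standing in nutrient solution, with the water table 30 cm down. Put about 17 kg on a 14 cm surface disc, with foam dummies on controls, giving roughly 0.75 and 0.2 MPa. Compare stressed-to-control ratios and rankings with your pots, since absolute sizes can differ greatly.

If the rankings match, your cross may chiefly segregate for impedance response. To choose parents for water shortage, rescreen in vermiculite, which barely hardens. The evidence behind this advice is indirect, and for rankings it concerns leaf length in young wheat, so check tillering and yield separately.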